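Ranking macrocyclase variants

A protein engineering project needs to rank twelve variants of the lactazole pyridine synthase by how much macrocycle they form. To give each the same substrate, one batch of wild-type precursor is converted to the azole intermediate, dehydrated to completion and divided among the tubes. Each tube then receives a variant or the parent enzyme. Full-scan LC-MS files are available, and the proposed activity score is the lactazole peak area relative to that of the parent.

First work out which macrocycle the shared substrate can give. It was dehydrated without a macrocyclase, so count every serine left after azole formation. All five will have reacted, one more than in the natural pathway. Even the parent enzyme will therefore make mainly Dha4-lactazole, 18 Da below native. Scoring the lactazole peak would rank the variants on a minor product and could make good enzymes look nearly inactive.

Verify that the batch lost about 90 Da during dehydration, rather than 72 Da. Then calculate:

neutral macrocycle = modified precursor − leader amide − 18.011 Da.

Integrate the doubly charged ions at m/z 692.20, 701.20 and 710.21, each in a window of about 0.1. Base the ranking on 692.20, confirm its identity by MS/MS, and cross-check against leader release and leftover linear peptide.

This ranking describes activity on an overdehydrated substrate. To rank native production, supply all enzymes from the outset. Merely moving the variants into the dehydration stage reverses the error, because that schedule leaves the parent's main product 18 Da heavy.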